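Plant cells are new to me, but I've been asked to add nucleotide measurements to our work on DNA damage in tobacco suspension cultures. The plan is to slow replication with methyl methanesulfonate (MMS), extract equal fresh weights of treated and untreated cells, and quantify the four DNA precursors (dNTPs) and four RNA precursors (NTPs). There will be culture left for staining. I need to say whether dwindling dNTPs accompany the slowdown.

Fresh weight includes dead cells, so a lower yield per gram wouldn't tell me what the survivors contain. Could NTPs serve as my reference? Only if they track intact cell number. MMS raises major NTPs two- to threefold per cell in some human cancer lines. Whether tobacco does likewise is an open question for me, but if so, steady dNTPs would look scarce. With labs also disagreeing over which dNTPs rise, I must check all four here.

I'll settle on the least MMS that slows replication. On weighed samples, I'll loosen the clumps gently and count cells that exclude Evans blue, which enters damaged ones. That gives intact cells per gram. Nuclear DNA content will show any cell cycle shift that could alter the averages.

Then I'll work out total NTPs per intact cell. Matching values let me compare each dNTP over total NTPs. Any real shift sends me to dNTPs per intact cell.

If one is well down per intact cell, I'll test the supplying enzyme, ribonucleotide reductase. Failing that, I'll look elsewhere to explain the slowdown.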